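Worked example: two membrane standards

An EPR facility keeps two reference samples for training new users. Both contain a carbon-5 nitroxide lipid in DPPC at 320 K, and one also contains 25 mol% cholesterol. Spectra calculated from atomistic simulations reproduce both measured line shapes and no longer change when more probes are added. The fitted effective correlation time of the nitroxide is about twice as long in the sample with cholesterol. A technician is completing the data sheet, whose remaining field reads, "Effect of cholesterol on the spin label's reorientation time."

Enter the result as it stands: the label takes about twice as long to reorient.

Extra work is needed when such a figure is used to describe the unlabelled lipids. In simulated fluid DPPC, their upper chains can become much more ordered while keeping nearly the same correlation time, even though the probe slows. This data sheet, however, asks about the spin label, which is the very molecule that was measured and simulated. No conversion to host motion is involved.

Follow normal reporting practice. Confirm that each nitroxide correlation curve has levelled off. Take the effective time from its two fitted decay components as wτ1 + (1 − w)τ2, where w is the first component's share of the decay. Divide the value with cholesterol by the value without it, and record the temperature, composition and label position beside the ratio.

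The size of cholesterol's effect varies among reports, so any such entry should be checked against the samples' own spectra. Here the converged, matching line shapes supply that check.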